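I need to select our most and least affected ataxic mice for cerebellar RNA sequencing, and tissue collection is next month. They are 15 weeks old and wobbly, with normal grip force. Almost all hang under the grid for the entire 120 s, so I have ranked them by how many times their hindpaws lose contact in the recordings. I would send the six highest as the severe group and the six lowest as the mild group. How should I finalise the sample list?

Hindpaw counts in strong mice can come largely from climbing. Capable animals sometimes hang by their forelimbs, whereas poorly coordinated ones stay attached and pause. Your severe and mild labels may therefore be swapped, which would reverse the sign of every expression difference.

Have someone rescore coded recordings. Count hindpaw releases with the forepaws still holding as provisionally good, and log missed grasps and grip loss causing a fall separately. Count and time motionless spells as signs of worse function. Try a 1 s minimum, fixed on pilot clips, because many last under 3 s. Divide by hanging time if durations differ.

Before collecting tissue, run beam walking and calculate Spearman correlations with these scores among the mutants alone. Evidence for ranking individuals this way is thin, and releases may be too rare in mutants to help. If the beam agrees, choose mobile mice that cross well as mild, and frequent pausers that slip as severe. If releases instead track slips or early falls, reconsider them as failures.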